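A light-activated drug analogue can label a real binding site even in a large excess of the parent drug, possibly because the analogue binds more tightly. Accepting only sites where the parent blocks labelling thus loses some true sites of weak, greasy drugs.

Pocket-finding software has a similar weakness. A minimum count of simulated probe clusters, borrowed from soluble proteins, excludes many real receptor pockets, probably because the probes are spread among competing sites. Each criterion describes familiar positives and is then imposed on all candidates.

**Worked case.**

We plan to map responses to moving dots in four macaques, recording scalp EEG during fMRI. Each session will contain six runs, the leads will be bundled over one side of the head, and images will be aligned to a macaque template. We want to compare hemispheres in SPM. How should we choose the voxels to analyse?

Choosing voxels means defining what counts as a candidate, and a definition based on typical appearance loses unusual members. SPM's default recognises brain by brightness, requiring over 80% of the global mean throughout. Dim cortex would fail as the unblocked site and sparse pocket do, making one hemisphere seem less responsive.

In humans, EEG equipment, probably the cables, can darken real cortex out of the mask, so a missing cluster may never have been tested. Whether this happens in macaques needs checking. Inspect each animal's mean image along the leads, and overlay its default mask on the anatomy. If cortex with usable signal is excluded, lower the intensity threshold and supply an explicit anatomical mask. Confirm coverage, and compare temporal signal-to-noise between hemispheres before testing matched regions.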